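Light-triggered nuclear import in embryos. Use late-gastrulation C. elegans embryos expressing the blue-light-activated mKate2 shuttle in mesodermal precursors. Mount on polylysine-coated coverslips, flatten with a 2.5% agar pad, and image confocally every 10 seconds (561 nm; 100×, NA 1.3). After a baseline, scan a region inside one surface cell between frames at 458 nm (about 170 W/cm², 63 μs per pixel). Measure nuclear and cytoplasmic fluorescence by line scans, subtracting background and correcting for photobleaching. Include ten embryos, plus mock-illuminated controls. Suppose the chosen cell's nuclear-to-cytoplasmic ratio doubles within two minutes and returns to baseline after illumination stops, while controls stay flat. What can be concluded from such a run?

My first thought is that the blue light will not stay entirely inside the chosen region. A high-aperture beam spreads above and below its focus, embryos scatter light, and these switches are sensitive, so neighbouring cells could be partly activated. Choosing a surface cell helps, and the dose outside the focus should generally be lower. More importantly, the measurement comes from the illuminated cell itself. Activating a neighbour's shuttle would not move protein into this nucleus, and the neighbour's fluorescence would have to contaminate the confocal line scan heavily to double the ratio. That is unlikely with a resolved nucleus at this magnification. Spillover therefore matters only if I want to claim that just one cell responded.

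Next I ask whether the ratio could change without transport. Blue light might bleach cytoplasmic mKate2 locally, or the cell might drift through the focal plane. Bleaching would have to remove about half the cytoplasmic signal while sparing the nucleus, which is a lot to ask of brief 458 nm scans that mKate2 absorbs weakly. It would also give no rise in nuclear intensity, which I can check in the same line scans. Movement or division would be visible in the images, would affect mock-illuminated embryos too, and would have no reason to follow the light on and off. The recovery also argues against lasting damage to the nuclear envelope.

I would conclude that targeted blue light drives rapid, reversible nuclear accumulation of the shuttle in the chosen mesodermal precursor of a living embryo, doubling its nuclear-to-cytoplasmic ratio within two minutes. That conclusion holds whether or not adjacent cells respond. If I also wanted to claim single-cell confinement, I would measure the ratio in neighbouring expressing cells, ideally from the same movies.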